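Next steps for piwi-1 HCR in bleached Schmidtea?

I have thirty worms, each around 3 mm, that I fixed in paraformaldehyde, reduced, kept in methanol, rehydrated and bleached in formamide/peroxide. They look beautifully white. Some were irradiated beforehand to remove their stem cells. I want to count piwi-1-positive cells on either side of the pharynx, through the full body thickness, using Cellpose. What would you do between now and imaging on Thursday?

Accepted answer: Put those worms in DEEP-Clear S1 for 30 minutes at 37°C before they see any probe. That will seem redundant, as S1 is a depigmenting solution, but even in bleached animals it makes cells markedly brighter and labeling more even at depth.

Most people would reach for proteinase K here. It gets label further in, but cells end up only slightly brighter at best, which leaves Cellpose with faint objects. Once you have used S1, the enzyme contributes nothing more. Soaking in SDS is no substitute.

On the first day, wash out the S1 with SSCT (5× SSC and 0.1% Triton X-100). Prehybridize at 37°C for half an hour, then give them 10 nM probes for two hours at that temperature. Now take the tubes out of the incubator, and **do all four 30-minute washes in HCR wash buffer at about 23°C**. Washing at the standard 37°C would leave you with only about a third as much signal. Rinse with SSCT, equilibrate in amplification buffer, and leave them overnight at room temperature in 60 nM of each hairpin.

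On the second day, wash with SSCT for upwards of an hour. Give them ten minutes in 4% paraformaldehyde and ten in 0.125 M glycine, then wash once more. Use ProLong Glass if the stacks will take a long time. Otherwise, Fluoromount-G or 80% glycerol is a little brighter. Don't use Scale S4, which kills the fluorescence, and don't bother with DEEP-Clear S2.

Your irradiated worms will show whether the gentler washes leave nonspecific signal. Run a no-probe tube too. This advice has a small evidence base and does not guarantee correct counts, so check Cellpose against your own tally in the deepest slices beside the pharynx. Also plot brightness per cell against depth without changing settings. A maximum projection can look excellent over a dim interior.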